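Dear colleague,

Seeing a leaf stay firm after injection with a wall-digesting enzyme, you might call the enzyme feeble. Yet an acid-loving enzyme can do almost nothing in neutral buffer and soften the leaf within hours in acid. A common buffer partly ranks enzymes by their liking for that buffer.

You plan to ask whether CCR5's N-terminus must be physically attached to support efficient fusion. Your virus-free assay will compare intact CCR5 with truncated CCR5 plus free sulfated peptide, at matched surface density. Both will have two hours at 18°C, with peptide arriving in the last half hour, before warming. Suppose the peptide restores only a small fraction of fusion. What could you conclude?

You could conclude only that rescue is weak on that schedule. You too would be judging two candidates under conditions chosen for one. Your cold hold is the neutral buffer, and the divided receptor is the acid-loving enzyme, so you risk overstating the need for attachment.

Though the evidence is limited, the truncated receptor seems to take hours to engage, and to make progress only with peptide bound. Please add 200 μM peptide at the outset and hold for two hours as warm as you can without fusion, around 27°C. Leave intact CCR5 at 18°C. Follow with two hours at 37°C, retaining the peptide, and lengthen the hold in further runs until rescue plateaus before interpreting any remaining gap.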